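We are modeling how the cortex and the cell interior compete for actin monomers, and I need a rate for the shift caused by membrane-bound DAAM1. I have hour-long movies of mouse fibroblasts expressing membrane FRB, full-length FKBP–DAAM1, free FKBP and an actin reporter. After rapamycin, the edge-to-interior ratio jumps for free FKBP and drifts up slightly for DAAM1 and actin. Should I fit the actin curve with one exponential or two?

Neither fit would give your rate. DAAM1 lags far behind free FKBP, probably because filaments retain it, so you would be building poor delivery into your model as weak assembly. Collect new movies in which delivery precedes growth.

Take baseline frames, then apply rapamycin (1 µM) and latrunculin A (500 nM) simultaneously to release and trap the formin. Check every minute for about 15–20 minutes. As soon as you see both micron-sized actin foci and DAAM1 at the perimeter, exchange the medium three times within three minutes, using warm medium with 1 µM rapamycin and no latrunculin. Start acquiring right away and continue for tens of minutes, since even a short delay can lose the onset.

Run the same sequence without rapamycin as your reference. Fit actin in the outer 1 µm and the interior separately, because interior loss alone inflates their ratio.

Your parameter will describe recovery from depolymerization with overexpressed DAAM1, and may not apply to undisturbed cells. Support for these timings is thin, so confirm them in a dish of your fibroblasts.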